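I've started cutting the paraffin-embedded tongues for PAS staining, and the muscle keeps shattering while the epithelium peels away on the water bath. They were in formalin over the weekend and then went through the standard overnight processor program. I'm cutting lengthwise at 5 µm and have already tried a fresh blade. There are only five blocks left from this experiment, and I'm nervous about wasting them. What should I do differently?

Soak the faced blocks before cutting any more. The muscle is most likely overdehydrated, since standard overnight programs are harsh on mouse tissue. A weekend in formalin is less likely to be the problem.

Start with your least valuable block. Put the exposed face on wet ice for 20 to 30 minutes, then cut slowly and evenly at 4 to 5 µm, with the block and blade firmly clamped. Only the surface rehydrates, so collect the first good sections and soak again when shattering returns. If it persists, try 5 to 10 minutes in dilute ammonia water or a commercial softener, then rinse and chill. Rotating the block so the blade meets the tough dorsal epithelium last can also help.

Peeling on the bath suggests that the layers are expanding unevenly. Lower the water to 38 to 40°C and collect sections on charged slides as soon as they flatten. Drain upright, dry overnight at 37°C, and bake for 30 to 60 minutes at 60°C. Cut spares while the ribbon is good.

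If the center is soft, greasy or smells of xylene, the problem is poor infiltration, so melt that block, give it two changes of fresh wax and re-embed. For future tongues, fix for about 24 hours, bisect lengthwise and use 20 to 30 minutes per processor station.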